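A developmental neuroscientist would naturally assume that two sister astrocytes lying together have just divided. In mouse cortex, however, such pairs remain plentiful when division has nearly stopped. Separation slows as the tissue matures, and some sisters probably stay together, so pairs exaggerate late proliferation.

A cell biologist might similarly take equal dextran fluorescence to mean equal fluid uptake. Yet fly cells given Latrunculin A both take in and release this tracer more slowly, and can match untreated cells after a long incubation. Each observer sees a pool, and overlooks its drain.

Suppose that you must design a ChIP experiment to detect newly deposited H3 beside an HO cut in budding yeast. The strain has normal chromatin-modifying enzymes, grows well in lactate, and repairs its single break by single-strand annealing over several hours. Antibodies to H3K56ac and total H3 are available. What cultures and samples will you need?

Here too, you want an inflow and can see only a pool.

| Pool | Filled by | Drained by |
|---|---|---|
| Astrocyte pairs | Division | Separation |
| Internal dextran | Uptake | Release |
| H3K56ac at the break | Deposition | Deacetylation or histone loss |

A sluggish drain flatters the inflow in the first two rows. A rapid one in the third could conceal deposition altogether. Division can be labelled directly, and dextran can be pulsed for a minute, but ordinary ChIP offers neither option, so you must restrict the drain.

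Sirtuins appear to deacetylate K56 fast enough to keep the untreated trace essentially flat, although this may vary with the break site and strain background.

- Grow matched cultures with and without 25 mM nicotinamide, which must be inhibiting sirtuins before reassembly begins and throughout sampling.
- Immunoprecipitate H3K56ac and H3 from the same chromatin, and calculate their ratio about 0.6 kb from the break and at an uncut locus.
- Compare with the value before cutting, concentrating samples where repair product appears, because nicotinamide reveals only a transient rise.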